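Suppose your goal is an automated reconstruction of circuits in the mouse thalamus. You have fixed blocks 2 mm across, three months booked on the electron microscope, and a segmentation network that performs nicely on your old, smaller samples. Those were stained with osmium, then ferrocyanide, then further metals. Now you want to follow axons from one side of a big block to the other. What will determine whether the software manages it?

The osmium that outlines a membrane can be washed out again by ferrocyanide, and the outside of the block loses it first. Where outlines fade, your software merges axons. Leave the block for a very long time at room temperature and it may disintegrate. Stop at the usual ninety minutes and the middle may be too faint to trace.

So can you just scale by depth squared, as for osmium? That ignores the loss. Can you impose a twelve-hour ceiling? Some labs do see damage beyond that, but seventeen to twenty-two hours at room temperature, with more osmium afterwards, can work beautifully in brain blocks this size. We don't know why experiences differ.

Either follow every step of a protocol validated for your sample, or run a pilot. Take fully osmicated blocks and try buffered 2.5 percent ferrocyanide at room temperature for ninety minutes and six, twelve, eighteen and twenty-four hours. Finish them all alike. Inspect rim and core by electron microscopy, and pick the shortest bath giving traceable membranes in both. Then begin your three months.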